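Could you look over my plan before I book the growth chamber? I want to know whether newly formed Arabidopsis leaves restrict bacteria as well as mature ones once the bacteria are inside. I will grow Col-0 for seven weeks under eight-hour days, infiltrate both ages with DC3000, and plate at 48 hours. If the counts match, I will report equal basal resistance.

Book enough space to infiltrate an existing coronatine-deficient mutant beside its DC3000 parent, and make the mutant your main readout. The wild type alone can give matching counts despite unequal resistance, most likely because coronatine blunts salicylic acid defenses within the leaf.

Confirm equal delivery on day zero, then compare the young-minus-mature difference in log counts between strains. Extra growth in young leaves with only the mutant reveals mature-leaf resistance that the parent defeats. Not every lab sees this, so pilot both strains in your chamber first.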